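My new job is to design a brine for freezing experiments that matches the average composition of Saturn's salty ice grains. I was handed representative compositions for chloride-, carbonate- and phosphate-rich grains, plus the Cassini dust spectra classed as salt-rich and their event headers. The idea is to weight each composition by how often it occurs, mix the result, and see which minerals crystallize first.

A recipe weighted by the raw counts would probably get only about a third of the contribution it should from phosphate-rich grains, and that could change the crystallization order. Most salty spectra began recording when an ion arrived, usually Na⁺, which leaves that peak out. Chloride and carbonate clusters still mark a grain as salty, but a phosphate grain has no such fallback and may be absent from my files.

I'll read the trigger modes from the headers and tally each subtype by mode. If phosphate is heavily concentrated in the impact-triggered group, I'll recount all three subtypes there. Each weight becomes that subtype's impact-triggered count divided by the total impact-triggered salty count.

This reasoning hangs on very few detections, and my weights would overshoot if phosphate grains were especially good at triggering on impact. I'll request the ion-triggered spectra filed under other classes and look for peaks at 125, 165 and 187 u. I'll also mix a second, low-phosphate brine from the unrestricted weights, to learn whether the mineral order depends on the choice.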